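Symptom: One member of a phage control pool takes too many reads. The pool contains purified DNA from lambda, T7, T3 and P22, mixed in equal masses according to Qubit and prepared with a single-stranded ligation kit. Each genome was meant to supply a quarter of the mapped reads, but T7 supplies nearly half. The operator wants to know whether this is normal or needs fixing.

Most people would first remeasure the stocks and check the pipetting, and that is right here. An excess is expected when DNA is glucosylated and hydroxymethylated, like T4's. Qubit appears to read such DNA about threefold low, so a minority member gets roughly two to three and a half times its intended share in ligation libraries, although multiple displacement amplification nearly erases it. None of these four phages has that modification. Keep 25% as the target, check the dilutions and mapping, and remake the pool if it was mixed wrongly.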